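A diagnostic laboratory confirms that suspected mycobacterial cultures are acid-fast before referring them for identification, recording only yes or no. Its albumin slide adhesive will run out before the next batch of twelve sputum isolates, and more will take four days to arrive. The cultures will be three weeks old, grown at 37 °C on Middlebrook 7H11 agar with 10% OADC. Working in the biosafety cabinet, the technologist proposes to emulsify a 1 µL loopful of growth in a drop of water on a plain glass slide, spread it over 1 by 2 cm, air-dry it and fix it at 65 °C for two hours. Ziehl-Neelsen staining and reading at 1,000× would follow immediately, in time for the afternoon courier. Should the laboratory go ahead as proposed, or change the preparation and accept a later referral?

The albumin is there to hold material on the slide, so we should ask whether leaving it out could turn a true yes into a no. A direct sputum smear brings its own sticky protein, and a control slide prepared earlier may have albumin, whereas colonies in water have little of either. A good control would therefore vouch for the stain without proving that our smears stayed put.

How much would some loss matter, though? We are spreading a loopful of colony growth over just 2 square centimetres, which supplies an enormous number of bacilli. Adhesive matters most for sparse material, such as a thin broth suspension. Emulsifying solid growth in water, drying it and heat-fixing it is ordinary practice, and even substantial loss should leave plenty to see. Since we record only yes or no, there is no grade to distort.

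Could the organisms stay on but stain poorly? Some rapid growers are only partly acid-fast, but three-week growth on supplemented 7H11 is suitable material, and acid-fastness depends on the mycolic acids in the wall, which slide adhesive does not change. Two hours at 65 °C is a standard fixation that preserves staining, and the slides will not sit in storage afterwards.

We might also worry about detached bacilli reaching another slide, but routine staining of separated slides on a rack already deals with that. Heat fixation cannot be relied on to kill every mycobacterium, but that is equally true with albumin. The emulsifying is done in the cabinet, and the laboratory's usual containment applies as before.

Waiting would thus delay identification for twelve isolates by four days with no likely improvement in the result. We can be highly confident in the preparation, and the laboratory should go ahead as proposed and meet the afternoon courier.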